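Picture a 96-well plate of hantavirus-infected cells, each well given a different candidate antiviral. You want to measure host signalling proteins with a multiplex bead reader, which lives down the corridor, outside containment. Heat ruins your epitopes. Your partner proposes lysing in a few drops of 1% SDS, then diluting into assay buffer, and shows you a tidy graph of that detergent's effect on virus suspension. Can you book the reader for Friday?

Hold off, because that graph describes free particles, and your wells contain cells. Infected monolayers can still yield live hantavirus after thirty minutes in room-temperature SDS. Surprisingly, gentle 0.5% NP-40 for the same time can leave none detectable. You cannot rank safety by how well something unfolds protein.

So make NP-40 your starting point, and don't swap in Triton. The evidence is slim, and your kit's additives could change things, which is why you test the whole buffer on infected wells. Pick the most crowded ones and the lowest volume your dispenser will deliver.

After treatment, dilute and concentrate twice through a 100-kDa filter. Put what remains on fresh cells for at least seven to nine days, ideally passage it further, and check the medium by immunostained plaque assay.

How do you know you could have found a survivor? Virus must grow from identically processed, saline-treated infected wells, and from a small spike added to processed uninfected lysate. If any treated replicate grows, the buffer fails. If none does, take your results to biosafety for approval.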